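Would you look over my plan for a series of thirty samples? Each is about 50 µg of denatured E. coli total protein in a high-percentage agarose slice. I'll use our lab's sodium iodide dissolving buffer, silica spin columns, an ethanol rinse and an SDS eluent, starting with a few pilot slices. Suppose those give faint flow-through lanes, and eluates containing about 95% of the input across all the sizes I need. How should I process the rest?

Process the rest exactly as you do the pilot slices. There is a known difficulty with this kind of extraction, in which protein dissolved out of agarose in iodide without reductant is scarce in the flow-through and scarce in the eluate too, probably because it remains on the column. In that situation, 1% β-mercaptoethanol or DTT in the dissolving buffer is the right response. Your eluates, however, would hold about 95% of what you started with. Whatever causes that loss elsewhere, there would be almost nothing left for a change of buffer to recover.

Here is how I would run the series.

1. Write down the pilot conditions, including the buffer recipe, heating time, temperature and spin settings. Prepare enough of the same solutions for all thirty samples, with nothing added or left out.

2. Set aside enough columns of the same make, ideally from one lot, since yield varies between columns.

3. Keep a measured aliquot of each sample before electrophoresis, so that you have an input to compare with.

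4. Trim and weigh each slice, and scale the buffer to keep the pilot's ratio. This holds the salt and agarose concentrations steady. Recovery tends to fall once the final agarose exceeds 0.8%, so don't squeeze an oversized slice into the standard volume.

5. Heat as before until the gel has completely dissolved, and load all of the liquid, in several spins if necessary.

6. Rinse with the same strength of ethanol, and elute with the same SDS solution, volume and contact time.

7. Run one eluate from each batch beside a matching proportion of its input as routine quality control.

You have no need to spend samples on comparing additives or stripping used membranes. With a pilot like that, fix the protocol as it stands and start the series.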